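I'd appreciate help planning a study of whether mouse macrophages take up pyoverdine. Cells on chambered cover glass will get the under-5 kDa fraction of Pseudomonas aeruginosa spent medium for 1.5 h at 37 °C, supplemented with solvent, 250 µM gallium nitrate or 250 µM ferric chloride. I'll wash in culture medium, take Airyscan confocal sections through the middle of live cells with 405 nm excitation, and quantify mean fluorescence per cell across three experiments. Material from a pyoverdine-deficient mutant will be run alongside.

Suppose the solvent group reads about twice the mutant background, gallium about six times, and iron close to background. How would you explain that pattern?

The metals change how brightly pyoverdine fluoresces. Gallium binding enhances its emission, whereas ferric iron quenches it almost completely, so equal amounts inside cells could give your three very different readings.

Could the signal just be pyoverdine left on the surface after washing? That would appear as a thin rim in a mid-cell section. Airyscan sections are under roughly a micrometre thick, against a cell several micrometres deep, so surface material would contribute little to the interior. Pyoverdine is also water-soluble and should wash off readily. Surface binding is therefore an unlikely explanation, and your planned images will show where the signal lies.

I would read the pattern as macrophages taking up pyoverdine, with the mutant comparison tying the extra fluorescence to that molecule. The solvent group shows the modestly fluorescent free form, the gallium group shows the brighter complex, and the iron group contains a complex you cannot see. The ratios don't mean that gallium increases uptake or that iron blocks it, because fluorescence per molecule differs between the groups.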